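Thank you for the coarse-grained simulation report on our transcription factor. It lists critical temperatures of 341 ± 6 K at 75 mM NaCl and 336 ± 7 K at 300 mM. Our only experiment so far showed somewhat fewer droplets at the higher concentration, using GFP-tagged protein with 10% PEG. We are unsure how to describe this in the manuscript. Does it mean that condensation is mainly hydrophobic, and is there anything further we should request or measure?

No, these results do not establish that condensation is mainly hydrophobic. The 5 K difference is smaller than its combined uncertainty of about 9 K. Weak salt dependence can also reflect opposing electrostatic effects, and such models usually represent salt only as charge screening. In hydrophobicity scale (HPS) models, short-range attractions can also overwhelm electrostatics, making a salt-sensitive protein look insensitive.

You could write: "Simulations did not resolve a difference in critical temperature between 75 and 300 mM NaCl (341 ± 6 and 336 ± 7 K). In a preliminary experiment with GFP-tagged protein in 10% PEG, somewhat fewer droplets were observed at higher salt."

To go further, I would take these steps:

1. Measure saturation concentration at 75, 150, 300 and 500 mM NaCl in triplicate, by spinning down droplets and quantifying the supernatant. Droplet counts also depend on fusion and settling.

2. Repeat key conditions without PEG and with the tag removed, since both can alter condensation. If PEG is essential, use the minimum and say so.

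3. Ask what the error bars represent and whether GFP or PEG was modeled. Request saturation concentrations near your experimental temperature, if measurable, and contacts by residue type from the existing runs. If they used HPS, request a 75 mM control with electrostatics off, aiming for about 3 K uncertainty in both runs. If the critical temperature is unchanged but your measurements show clear salt dependence, ask them to recalibrate the electrostatic strength.

4. If the mechanism matters to the paper, compare aromatic, aliphatic and charge mutants. Hexanediol sensitivity alone would not settle it.

If time allows only one addition, choose the salt series.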